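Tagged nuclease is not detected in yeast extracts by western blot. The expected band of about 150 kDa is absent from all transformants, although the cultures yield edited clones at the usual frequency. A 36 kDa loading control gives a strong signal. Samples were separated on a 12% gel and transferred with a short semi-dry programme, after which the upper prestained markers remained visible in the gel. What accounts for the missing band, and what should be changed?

The nuclease most likely stayed in the gel. The retained upper markers show that large proteins transferred poorly, as expected with 12% acrylamide and a short semi-dry run. A 36 kDa protein transfers easily under those conditions, so the loading control says little about recovery at 150 kDa. Normal editing shows that active nuclease is being made.

Rerun the extracts on a 7.5 or 8% gel, or a 4 to 15% gradient, keeping the loading control from running off. Wet transfer to 0.45 µm nitrocellulose or methanol-activated PVDF in Tris-glycine buffer containing 10% methanol and 0.02 to 0.05% SDS. Use 100 V for 90 minutes with cooling, or 30 V overnight at 4 °C. The reduced methanol and added SDS help large proteins leave the gel. If only semi-dry equipment is available, use the lower percentage gel with the longer, high molecular weight programme.

Before adding antibody, check that the 150 and 250 kDa markers have reached the membrane and that Ponceau staining shows proteins in that region. Staining the spent gel with Coomassie will reveal what remains. Include an untransformed extract and, if possible, a known positive carrying the same tag.

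If transfer is good but the band is still absent, the tagged control directs the next step. A blank control points to the antibody or detection reagents. A good control suggests low abundance or degradation, so harvest growing cells under selection, prepare fresh extracts by TCA precipitation, heat at 70 °C for ten minutes and load 30 to 50 µg. Should that fail, confirm that the tag is in frame and probe with an antibody against the nuclease itself, since a protein that has lost its tag can still edit.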